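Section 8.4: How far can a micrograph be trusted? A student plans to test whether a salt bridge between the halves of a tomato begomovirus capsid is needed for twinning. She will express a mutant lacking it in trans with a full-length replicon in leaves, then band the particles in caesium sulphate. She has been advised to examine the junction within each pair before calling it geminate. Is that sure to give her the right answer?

Junction scoring reveals defects that gradients miss, provided the wild-type control shows true geminates. It does not tell her whether a defective capsid failed to assemble or lost its shape afterwards.

With coat protein supplied this way, interface mutants can band like wild type and yield plentiful doubles, meaning two adjacent isometric shells, with no detectable geminates. This is established for certain Ageratum yellow vein virus mutants, so pairs from her tomato virus mutant could be either form. Wild-type protein also makes many doubles alongside its geminates.

Purify mutant and wild type identically and dialyse the peak fractions. Adsorb 10 μL to glow-discharged formvar/carbon grids for 5 minutes, give three water washes of 15–20 seconds, and stain with 2% uranyl acetate for 15 seconds. Blot, air dry and image. On coded micrographs, accept only pairs divided by a straight line across their full width.

She should expect such lines in wild type, and troubleshoot the preparation if neither sample has them. With that control working, she should report an interface defect if the mutant lacks them, and otherwise compare their frequencies.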